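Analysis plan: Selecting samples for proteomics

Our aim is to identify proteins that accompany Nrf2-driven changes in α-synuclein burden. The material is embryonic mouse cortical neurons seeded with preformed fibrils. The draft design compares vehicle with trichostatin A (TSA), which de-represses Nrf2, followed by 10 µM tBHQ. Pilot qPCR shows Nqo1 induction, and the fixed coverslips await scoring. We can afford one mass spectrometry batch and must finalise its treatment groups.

Cortical neurons have such weak antioxidant defences that tBHQ can injure them while inducing Nrf2 targets. Possibly for this reason, TSA plus tBHQ tends to leave α-synuclein unchanged. The draft could therefore spend our budget on stressed cells lacking the effect we want to explain.

Activator selection will come first. We will run 8-hour titrations of CDDO-TFEA at 5, 50 and 250 nM and tBHQ at 1, 10 and 50 µM. For each dose, we will plot Jun mRNA in astrocyte-free neurons, representing stress, against Srxn1 mRNA in separate astrocytes, representing Nrf2 activity. Compounds will be compared at equal Srxn1 induction. An eligible dose must induce Srxn1 without raising Jun or reducing neuronal survival at 24–48 hours. We anticipate selecting nanomolar CDDO-TFEA.

Seeded neurons will then receive 1 µM TSA for 8 hours and the selected compound for 24 hours. Proteomics will proceed once aggregate staining falls, with roughly half being the expected drop. Vehicle, single-drug and Nrf2-knockout groups will be included. We will interpret hits as correlates of burden, since staining does not measure degradation rate.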